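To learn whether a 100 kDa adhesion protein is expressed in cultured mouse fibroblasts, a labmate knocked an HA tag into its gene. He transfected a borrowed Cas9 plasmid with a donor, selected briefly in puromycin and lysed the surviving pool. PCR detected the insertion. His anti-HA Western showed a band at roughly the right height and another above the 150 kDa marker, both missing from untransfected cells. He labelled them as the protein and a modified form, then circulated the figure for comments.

Bands on this blot arise from anything bearing HA, and transfection may have introduced two such proteins. Some vectors put HA on Cas9, which can still be expressed after selection. Any breakdown product retaining the tag is detected too. Untransfected cells lack all of these, and insertion PCR identifies none of them.

In P. falciparum, 3xHA-Cas9 from pDC2-type plasmids can appear near 168 kDa with a presumed fragment near 95 kDa. Evidence for that fragment is limited and may not carry over to fibroblasts, so he needs to test his own cells.

He should first read the borrowed plasmid's map. If Cas9 carries HA, the key control is cells given that plasmid without donor, selected and harvested alike, with full-length Cas9 visible. He should run all three samples on a long gel and image the whole membrane. Only a band missing from both controls earns the target's label. Anti-Cas9 can help identify the upper band but may miss fragments. If the lower bands coincide, he needs a target-specific antibody, another tag or a verified Cas9-free clone.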